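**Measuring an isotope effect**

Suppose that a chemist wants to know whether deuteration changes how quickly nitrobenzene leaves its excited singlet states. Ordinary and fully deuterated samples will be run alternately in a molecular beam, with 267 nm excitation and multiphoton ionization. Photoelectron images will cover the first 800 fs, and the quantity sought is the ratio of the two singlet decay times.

The choice of technique depends on the stage of relaxation being studied. Had the chemist wanted the later triplet pathway, broadband transient absorption would be needed too, since it reveals a step of several picoseconds in dissolved nitrobenzene that gas-phase multiphoton imaging lacks. This ratio, however, involves only femtosecond singlet dynamics, for which imaging is well suited. The chemist should therefore proceed as planned, fit both decays with the measured instrument response, and claim an isotope effect only if the ratio differs from one by clearly more than its uncertainty.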